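A bacterial geneticist would naturally assume that arabinose, added to switch on CRISPR silencing, does nothing else of consequence. But it can itself suppress a sugar-utilization target, probably through catabolite repression. Control cultures given arabinose then have little activity left against which to measure knockdown.

A fly geneticist places similar faith in the inactive form of a neuron-silencing toxin. Larvae expressing it can nevertheless respond weakly to pheromones, possibly through indirect toxicity. In both fields, the reference group has already travelled partway toward the treated one.

**Worked case**

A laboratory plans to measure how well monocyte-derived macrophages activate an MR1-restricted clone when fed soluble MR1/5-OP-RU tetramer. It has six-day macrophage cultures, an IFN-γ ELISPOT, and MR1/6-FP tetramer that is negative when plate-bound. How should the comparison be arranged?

Like the inducer and the inactive toxin, 6-FP tetramer is something cells may respond to. If they do, using it as zero would undervalue the macrophages as presenters.

Given to dendritic cells at high concentrations, MR1/6-FP can activate a clone that ignores it on plastic. This unexplained behaviour is known for one clone and may not extend to macrophages, so it needs testing. Prepare matched dilutions of both tetramers, from well below 0.1 pM to the intended maximum, and compare each with macrophages plus T cells alone. Inspect the top of the control curve for a rise. Adopt a dose at which 6-FP adds nothing and 5-OP-RU gives a clear response below its plateau.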